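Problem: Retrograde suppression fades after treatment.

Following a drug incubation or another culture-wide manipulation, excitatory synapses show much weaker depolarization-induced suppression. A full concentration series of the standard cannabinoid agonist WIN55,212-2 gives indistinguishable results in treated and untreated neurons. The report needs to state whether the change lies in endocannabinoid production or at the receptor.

Solution: The site is still unresolved. A strong agonist needs few working receptors, which may leave even its EC50 untouched when endogenous signaling fails. Apply the natural agonist 2-AG at about 0.1–10 µM and, separately, THC at about 0.01–1 µM, evoking one response every ten seconds. As a partial agonist, THC exposes losses sooner. Reduced responses to both, relative to sister controls, indicate reduced CB1 function. Suspect production when all three agonists act normally. Published results are inconsistent, so confirm the pattern in your system.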